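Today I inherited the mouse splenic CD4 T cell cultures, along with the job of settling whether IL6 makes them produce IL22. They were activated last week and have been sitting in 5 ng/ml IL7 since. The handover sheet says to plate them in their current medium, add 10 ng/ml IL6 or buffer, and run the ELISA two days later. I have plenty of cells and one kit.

As written, every IL6 well gets two cytokines. If IL7 amplifies IL6 but does little alone, my buffer wells will never reveal it. I only know of that in one lymphoma line, so I should measure it here.

I'll wash thoroughly and set up buffer, IL6, IL7 and both, using low and high IL6. Then I'll compare (both − IL7) with (IL6 − buffer). A consistently larger first difference suggests synergy, provided it persists per viable cell. I'll therefore count every well and include a positive control with and without IL7.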